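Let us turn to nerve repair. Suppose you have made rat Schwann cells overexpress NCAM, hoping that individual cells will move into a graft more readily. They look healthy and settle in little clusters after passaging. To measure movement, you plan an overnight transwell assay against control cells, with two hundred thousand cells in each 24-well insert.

Those little clusters would catch a specialist's eye. They suggest stickier cells, which can hold one another atop a crowded membrane all night. Your faster cells could finish last. So seed twenty thousand, even if they migrate poorly. Fix at the first time you can get a count, while both populations are still mostly single cells. Keep the heavy seeding alongside, stopped at the same moment, because we cannot assume Schwann cells show this reversal. If the NCAM-to-control ratio changes with density, report both, and judge individual motility from the sparse inserts.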